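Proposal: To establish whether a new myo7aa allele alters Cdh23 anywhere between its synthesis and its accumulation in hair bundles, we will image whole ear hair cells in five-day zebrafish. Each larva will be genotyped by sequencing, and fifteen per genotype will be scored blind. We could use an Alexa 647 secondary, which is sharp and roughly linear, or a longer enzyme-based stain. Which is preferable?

Review: Misidentified mutants are a common worry with a new allele, but sequencing every larva removes it. The demanding word in your aim is "anywhere", which includes places where the protein is barely present. Linearity is no help where signal never rises above background, and a site of accumulation can stain despite a faltering supply.

With a conjugated secondary, Cdh23 appears in bundles and is undetectable in cell bodies, with or without functional Myo7aa. Yet losing the motor drastically reduces the cell-body pool. If your allele does likewise, the first option would probably pass it as normal.

Take the enzymatic route. Use biotinylated secondary (1:250, overnight, 4°C), then avidin-biotin-peroxidase complex (25 minutes), then fluorescent tyramide (1:50, initially 20 minutes). Confirm that wild-type cell bodies clearly exceed no-primary and Cdh23-deficient controls before the reaction levels off, and hold that timing for all genotypes. Judge the bundles in additional larvae stained with Alexa 647.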